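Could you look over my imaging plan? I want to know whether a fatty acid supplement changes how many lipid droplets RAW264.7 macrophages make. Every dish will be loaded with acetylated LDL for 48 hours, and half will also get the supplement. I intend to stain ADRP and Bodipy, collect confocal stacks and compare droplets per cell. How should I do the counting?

Most people would count ADRP rings around Bodipy cores, and here that is right. Rings can mislead when these macrophages receive cholesteryl hemisuccinate-enriched LDL, because storage is then likely mainly endolysosomal. Results on that differ between labs, so people using that load should check by co-staining ADRP, LAMP-2 and Bodipy. Your cells get only acetylated LDL, which produces true cytosolic droplets with ADRP rings and no LAMP-2 rings. Keep the imaging settings fixed, count each ringed core once per stack, and compare droplets per cell as planned.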